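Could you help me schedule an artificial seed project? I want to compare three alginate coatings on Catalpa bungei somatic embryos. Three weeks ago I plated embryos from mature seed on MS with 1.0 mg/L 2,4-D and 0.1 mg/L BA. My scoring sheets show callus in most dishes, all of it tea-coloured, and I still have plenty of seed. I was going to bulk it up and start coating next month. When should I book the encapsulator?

Hold the booking, because that brown callus will probably die on subculture, as is typical of this material on 2,4-D with little cytokinin. Restart in darkness on MS with 1.5 mg/L BA and 0.2 mg/L NAA. Save the green, compact callus, expected on about half the explants. Grow it under light on DKW (2.0 BA, 1.0 zeatin, 0.1 NAA, all mg/L), then return yellow-green pieces to MS (1.5 BA, 0.2 zeatin, 0.1 NAA), where embryogenic tissue arises. Budget for a few embryogenic calli per hundred explants. Your genotype may differ, so book once you see embryos.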